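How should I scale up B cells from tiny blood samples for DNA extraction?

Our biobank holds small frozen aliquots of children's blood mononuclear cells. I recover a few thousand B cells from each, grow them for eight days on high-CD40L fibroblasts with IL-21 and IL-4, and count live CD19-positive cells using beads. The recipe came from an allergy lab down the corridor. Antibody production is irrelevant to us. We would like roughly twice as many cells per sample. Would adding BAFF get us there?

Live counts from these cultures depend on IL-4 and CD40L jointly. Although IL-4 is known as a survival factor, with IL-21 present it can reduce viability at just 1 ng/mL, and strong CD40L makes the damage worse. Sustained exposure can cost something like half the harvest. BAFF is unlikely to add much, and it leaves that combination in place.

Your neighbours probably wanted IgE. For DNA, remove IL-4 and use about 10 ng/mL IL-21 by itself. Ask whether their fibroblasts were also engineered to secrete IL-4, since changing the medium would not remove that source. If they were not, keep them, because high expression without IL-4 can support roughly hundredfold growth in eight days.

The evidence covers few feeder clones, and may not carry over to frozen paediatric samples. Before using precious aliquots, split spare cells from several donors between your present recipe and zero IL-4. Randomise replicate wells, hold feeder number constant, and compare bead counts and viability at harvest. Merely reducing the dose could mislead you, as every positive dose may carry a penalty.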